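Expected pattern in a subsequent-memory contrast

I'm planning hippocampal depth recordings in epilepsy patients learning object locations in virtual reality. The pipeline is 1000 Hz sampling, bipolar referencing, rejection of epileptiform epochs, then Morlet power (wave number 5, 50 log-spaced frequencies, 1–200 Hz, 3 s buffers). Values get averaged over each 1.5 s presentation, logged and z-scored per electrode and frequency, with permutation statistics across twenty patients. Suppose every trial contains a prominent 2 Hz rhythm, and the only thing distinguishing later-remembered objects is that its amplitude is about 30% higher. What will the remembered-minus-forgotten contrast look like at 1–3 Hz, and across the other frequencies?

With a wave number of 5, your 2 Hz wavelet has a spectral standard deviation of about 0.4 Hz, so even a pure rhythm will appear in several neighbouring bins. Wavelets also return power when no rhythm exists, which can let a shift in the 1/f background pass for an oscillation. That would require the background to differ between conditions, though, and in your scenario only the rhythm's amplitude differs.

You should therefore see a positive remembered-minus-forgotten bump centred near 2 Hz, strongest at roughly 1.7–2.4 Hz and fading towards 1.5 and 3 Hz, with little at 1 Hz. A 30% amplitude increase means 1.69 times the power, or about 0.23 log10 units, slightly less once background power is included. Its height in z units, and hence its significance, depends on trial-to-trial variability. The 3 s buffers are long enough to keep edge effects out.

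The 1–3 Hz average will be positive, while higher frequencies should scatter around zero, apart from smaller harmonic bumps if the waveform is nonsinusoidal.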